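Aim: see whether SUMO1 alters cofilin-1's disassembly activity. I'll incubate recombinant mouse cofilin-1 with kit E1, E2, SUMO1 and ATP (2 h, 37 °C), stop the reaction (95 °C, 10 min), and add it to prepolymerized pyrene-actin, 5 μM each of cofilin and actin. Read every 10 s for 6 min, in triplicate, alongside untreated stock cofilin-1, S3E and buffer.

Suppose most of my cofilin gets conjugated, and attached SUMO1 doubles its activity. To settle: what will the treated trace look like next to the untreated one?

The step to look at hardest is the stop. Ten minutes at 95 °C inactivates E1 and E2, but your cofilin is in the same tube. It is a small globular protein that unfolds at roughly 50 to 60 °C and needs its fold to bind actin, so this treatment should leave it largely denatured and aggregated. SUMO1 tolerates heat fairly well and might keep the conjugate soluble, but that is unlikely to restore the cofilin domain. Even with doubled activity, about half would have to recover just to match your unheated stock. A denaturing gel would still show good conjugation and hide the damage.

The treated sample also brings ATP, magnesium and kit buffer, which could shift the baseline modestly but cannot compensate for inactive cofilin. Separately, cofilin quenches pyrene-actin fluorescence simply by binding. At 1:1, much of the drop in your untreated trace will reflect decoration of filaments, so it cannot be read as disassembly alone.

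Expect the treated trace to stay nearly flat, close to buffer and the weakly binding S3E, while untreated cofilin gives a rapid fall. SUMO1 will appear to inhibit cofilin even though, on your premise, it activates it. Skip the heat and stop with apyrase, or remove the enzymes and exchange the buffer. Compare against a mock reaction lacking E1, handled identically, and confirm disassembly by pelleting the filaments. Running heated, unconjugated cofilin once will show how much the original stop costs you.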